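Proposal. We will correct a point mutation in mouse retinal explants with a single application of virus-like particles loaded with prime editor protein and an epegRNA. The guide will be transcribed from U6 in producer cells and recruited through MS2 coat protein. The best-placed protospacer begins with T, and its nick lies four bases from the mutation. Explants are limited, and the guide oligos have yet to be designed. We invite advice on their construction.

Review. The authors face a choice between what is easiest to produce and what works best after delivery. Favouring production is often harmless when the recipient keeps making the reagent. When it receives a small, perishable ration, lost activity cannot be made good.

Because U6 favours a starting G, the customary design would put one in front of this protospacer. Yet the epegRNA tends to be the limiting cargo, and a protruding base probably reduces its loading into Cas9. The likely result is less correction, which could be misread as poor penetration of the retina. The loss reaches about three- to fivefold at some targets in cultured cells. Evidence is sparse, and the effect in explants needs checking.

I recommend specifying a spacer of exactly 20 nucleotides. Begin with the native sequence immediately upstream of the PAM, T included, and also build one with G replacing the T, since starting bases may not be transcribed equally well. Verify that neither software nor vector adds another G. Place a single MS2 hairpin in scaffold stem-loop 2.

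Prepare both designs together with a 21-nucleotide comparator, and titrate them in replicate on cultured cells carrying the mutation. After about three days, score indel-free corrected reads over all aligned reads. Confirm the ranking in a few explants at matched, subsaturating particle doses before committing the rest.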